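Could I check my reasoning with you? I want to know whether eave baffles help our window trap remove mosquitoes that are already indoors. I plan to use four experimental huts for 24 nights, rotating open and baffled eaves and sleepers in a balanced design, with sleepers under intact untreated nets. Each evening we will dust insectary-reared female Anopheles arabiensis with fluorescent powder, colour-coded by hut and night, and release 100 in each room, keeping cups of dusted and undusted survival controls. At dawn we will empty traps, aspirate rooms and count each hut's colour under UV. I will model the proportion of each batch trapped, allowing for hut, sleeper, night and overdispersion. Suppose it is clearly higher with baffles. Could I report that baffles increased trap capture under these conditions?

A released mosquito can enter the trap, leave through the eaves, die or remain in the room until dawn. These outcomes compete, so baffles that slow escape leave more mosquitoes available to find the window. That might look like a bias, but it is the very effect being tested. It would mislead if capture were divided by the number recovered, since escapees would vanish from the denominator. The plan uses the whole batch of 100, which avoids this.

Baffles might also alter how many wild mosquitoes enter, but those are unmarked and will not be counted. Movement between huts is handled by scoring each hut's own colour. There are 96 batches and probably only a handful of distinguishable powders, so colours may recur. However, rooms are cleared every morning, and a few stragglers would shift a result by only a few percentage points, spread across both treatments by the rotation.

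Trap crowding is improbable, because a hundred mosquitoes occupy little of an ordinary window trap, and any ceiling would tend to shrink the difference. Intact untreated nets largely remove feeding and insecticide effects. Powder could reduce survival, which the cups will reveal. It could also alter flight, as could insectary rearing, but both treatments receive the same kind of mosquito, so this limits generalisation without undermining the comparison.

The design gives 48 hut-nights and 4,800 mosquitoes per treatment. If capture varies between batches by roughly fifteen percentage points, the standard error of the difference would be around three points. A clear increase of ten or more would therefore exceed both the noise and any plausible carryover. Mosquitoes that would have left after dawn are missed, but the same collection time applies to both treatments.

None of these risks is likely to create a false advantage, so the study should go ahead as planned. Given a clearly higher proportion, it can be reported with good confidence that baffles increased overnight trap capture of released, insectary-reared Anopheles arabiensis under these conditions.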